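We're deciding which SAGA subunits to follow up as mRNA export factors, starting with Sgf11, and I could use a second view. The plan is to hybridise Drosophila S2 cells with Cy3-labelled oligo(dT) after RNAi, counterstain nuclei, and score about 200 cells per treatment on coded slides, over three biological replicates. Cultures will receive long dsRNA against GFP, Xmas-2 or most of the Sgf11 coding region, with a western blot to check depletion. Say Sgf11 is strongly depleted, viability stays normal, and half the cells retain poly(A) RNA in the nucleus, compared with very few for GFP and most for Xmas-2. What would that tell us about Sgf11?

Oligo(dT) hybridisation shows where bulk polyadenylated RNA resides. The GFP treatment shows that dsRNA exposure and handling do not cause nuclear retention, while Xmas-2 shows that the assay detects an export block. Retention in half the cells is a substantial phenotype against that background, and normal viability argues against a by-product of cell death.

One concern is that long dsRNA is diced into many small RNAs, some of which could silence another gene. The western blot confirms Sgf11 loss but cannot exclude this. To explain the result, however, an unintended match would have to deplete one of the relatively few genes needed for bulk export, strongly enough to affect half the cells. Each individual small RNA is a minor part of the pool, so this is unlikely unless the sequence contains repeats or extended matches to such a gene. A sequence search can check that, and a second, non-overlapping dsRNA or a resistant rescue construct would be normal confirmation during follow-up.

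A second concern is that Sgf11 belongs to the SAGA deubiquitination module, so its loss could alter expression of export factors or affect its partner ENY2, which also works with Xmas-2. A general fall in transcription would tend to reduce poly(A) signal and would not readily explain nuclear accumulation. A more specific indirect route is plausible, but it would change how Sgf11 supports export while leaving the requirement intact.

The result would indicate that Sgf11 is needed for efficient bulk mRNA export in S2 cells, making it a good subunit to follow up. The lower penetrance than with Xmas-2 could reflect either residual protein or a less essential role. Whether Sgf11 acts directly in the export machinery, and whether it does so as part of SAGA, would remain questions for interaction studies and comparison with other subunits.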